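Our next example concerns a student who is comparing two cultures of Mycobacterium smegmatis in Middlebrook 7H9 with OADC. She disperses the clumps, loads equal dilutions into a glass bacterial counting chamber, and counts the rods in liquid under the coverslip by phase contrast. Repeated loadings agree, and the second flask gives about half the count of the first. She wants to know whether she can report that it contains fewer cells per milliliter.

Mycobacteria dried from broth cling poorly to glass, even after heating with albumin, and many come off during acid-fast staining. A low count on such a smear may therefore reflect how few cells survived the rinses. When you prepare that kind of slide, you follow heat fixation with UV-C, about ten minutes in a crosslinker, so that the medium's albumin holds the cells down.

Now consider how she made her measurement. Her cells stayed in liquid in a chamber of known depth. Nothing was poured over them or drained away, and a rod is counted whether it sticks to the glass or not. Ultraviolet fixation has no job to do here.

She should do the ordinary calculation. She divides the number of cells by the volume counted, in milliliters, and multiplies by the dilution factor. She then reports that the second flask has about half the concentration, giving the spread among loadings. As with any chamber count, her totals include both living and dead cells.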